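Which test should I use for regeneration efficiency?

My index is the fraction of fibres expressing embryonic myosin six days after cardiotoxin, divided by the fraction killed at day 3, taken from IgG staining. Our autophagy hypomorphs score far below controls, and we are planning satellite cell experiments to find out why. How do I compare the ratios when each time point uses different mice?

Best answer: Check the denominator before testing anything. With weakened autophagy, fibres may admit IgG yet live, and survivors need no replacement, so including them makes regeneration look poor.

Recount day 3, moving normally sized and shaped positive fibres with peripheral nuclei and no neighbouring infiltrate into a separate leaky category. Their survival is not firmly established, so inspect the matching area at day 6. It should contain full-sized, IgG-negative, peripherally nucleated fibres without embryonic myosin. If so, divide by the necrotic fraction alone and bootstrap animals within each genotype and day.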